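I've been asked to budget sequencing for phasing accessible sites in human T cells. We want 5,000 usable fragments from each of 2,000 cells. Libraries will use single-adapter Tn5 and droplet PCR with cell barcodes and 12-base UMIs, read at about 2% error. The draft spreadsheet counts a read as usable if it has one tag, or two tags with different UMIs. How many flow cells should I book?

The booking depends on that definition of usable, which assumes that each end gets its identifier separately. But when a strand's ends are complementary, they can anneal to one another, and the untagged end probably uses the tagged one as a template. One identifier then appears twice on a healthy molecule.

Our single adapter gives every strand such ends. The spreadsheet would exclude about half the usable reads, and I could book roughly twice the sequencing we need.

I should expect most dual-barcode reads to have matching UMIs, and count them as good. About 80% is a starting figure, but it belongs to one platform, so I'll schedule a small pilot first. Exact comparison won't do, since at our error rate only about 62% of true copies will agree at every base. I'll reverse-complement one tag, tabulate edit distances, and put the cutoff between the peak at zero and the broad one near 7–8, where few pairs shuffled within a cell pass.

Then I'll size the booking on matched, unmatched and single-barcode reads together, deduplicated by cell and insertion coordinates, with the matched reads' two tags correcting each other.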